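Dear student,

Seeing yeast colonies turn smooth and many genes shift when the adhesion gene FLO11 is deleted, you might conclude that shape controls those genes. Yet another, equally smooth mutant shifts very few. Losing FLO11 does something more, possibly through feedback signalling.

Likewise, a mutation that stops a horse virus's Rev protein from assembling with itself abolishes RNA export. It also upsets Rev's location in the nucleus, so assembly looks more essential than it is. Each alteration has two consequences, and one takes all the credit. That brings me to your proposal.

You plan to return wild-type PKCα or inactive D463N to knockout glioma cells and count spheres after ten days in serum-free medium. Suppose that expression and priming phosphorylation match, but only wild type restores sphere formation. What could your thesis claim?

Lost catalysis is your equivalent of smoothness or failed assembly. The unnoticed extra could be an altered conformation, which would make catalysis look too important.

Despite its priming, D463N binds ATP over 1,000-fold more weakly than wild type and, perhaps for that reason, can misbehave in cells where inactive D463H copies or exceeds wild type. Not every lab finds the same, so test it yourself.

You could claim only that D463N fails to rescue, through either lost catalysis or altered conformation. To go further, add D463H at matched levels, measure both mutants' ATP affinities, and compare their turnover after activation. Rescue by D463H would show that spheres can form without PKCα catalysis, although you should check at endogenous expression for an overshoot suggesting a bypass.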